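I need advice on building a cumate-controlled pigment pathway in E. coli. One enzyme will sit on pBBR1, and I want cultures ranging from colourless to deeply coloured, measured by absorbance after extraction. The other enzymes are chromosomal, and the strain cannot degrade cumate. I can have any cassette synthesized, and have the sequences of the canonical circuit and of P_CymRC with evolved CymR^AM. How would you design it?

You needn't fear doses drifting as cells consume the inducer, since your strain can't break it down.

The temptation is to copy the most highly developed design whole. Yet an improved part isn't improved in every respect, and a repressor can gain sensitivity while losing tightness. CymR^AM's substitutions, S110G and A171V, give more expression without cumate and a narrower adjustable range. Since each stray enzyme molecule makes pigment repeatedly, you would risk losing the pale end of your series.

Order the engineered cassette with P_CymRC and the codon-optimized repressor gene, but specify serine at 110 and alanine at 171. On pBBR1, this is tighter than either design that you have. Titrate from a few micromolar to about 200 µM, with a solvent-only culture. Compare uninduced extract with extract from cells lacking the enzyme, and if the remaining colour matters, try a single chromosomal copy and measure again.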